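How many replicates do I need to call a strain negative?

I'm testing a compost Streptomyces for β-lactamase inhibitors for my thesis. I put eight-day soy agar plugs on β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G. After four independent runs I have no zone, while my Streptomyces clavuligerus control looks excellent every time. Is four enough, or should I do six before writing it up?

Best answer: Spend your next run on a higher penicillin concentration. Your strain could be knocking out part of the enzyme and still look blank, most likely because what remains easily handles 6 µg/mL. Extra repeats would share that limitation, and your control is such a heavy clavulanic acid producer that it works regardless.

Make three 100 mL portions of indicator agar. Leave one plain, and give the others 10 and 100 µL of 60 mg/mL penicillin G. You now have 0, 6 and 60 µg/mL. Put plugs from the same culture on each, beside sterile plugs, and borrow a known weak producer if you can. The value of 60 has only thin support, so check that your lawn grows evenly and titrate down if necessary.

A zone appearing only at 60 points to a weak or scarce inhibitor, which you should confirm by testing a methanol extract with nitrocefin. A zone on the plain plate means antibiotic activity. If nothing appears, ideally at several culture ages, write "not detected" and give your medium, ages and doses.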